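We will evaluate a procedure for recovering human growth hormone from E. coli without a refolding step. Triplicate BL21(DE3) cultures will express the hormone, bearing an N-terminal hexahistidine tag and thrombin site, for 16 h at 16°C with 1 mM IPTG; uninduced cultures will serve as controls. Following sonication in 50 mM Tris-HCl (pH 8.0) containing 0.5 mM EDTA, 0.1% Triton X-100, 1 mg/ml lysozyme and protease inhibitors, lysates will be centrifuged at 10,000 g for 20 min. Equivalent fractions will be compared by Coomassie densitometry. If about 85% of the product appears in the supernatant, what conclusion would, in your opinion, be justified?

I am comparing the same protein in two fractions, so its Coomassie response should cancel, provided the loads represent equal shares of the culture and the bands are within the linear range. What else differs between the lanes? The supernatant carries more host protein, but the uninduced controls show the approximate background, and the added lysozyme, at about 14 kDa, runs well below the roughly 24 kDa product. Unbroken cells would put soluble hormone in the pellet, making the estimate conservative.

Could the supernatant contain material that only appears soluble? A spin at 10,000 g for 20 minutes should sediment ordinary inclusion bodies, and 0.1% Triton is too mild to dissolve them to any great extent. Small aggregates could remain suspended, but they would have to make up over 40% of the supernatant product to overturn the finding that most is soluble. That seems unlikely for a small helical protein expressed at 16°C, although the gel cannot establish its fold.

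I also wonder whether the tag is responsible. A large partner such as maltose-binding protein can carry a poorly soluble protein into solution, but a hexahistidine tag and thrombin site add only about 2 kDa and are not usually solubility enhancers. They might shift the percentage, but are unlikely to turn a mostly insoluble protein into a mostly soluble one. The tagged construct is also the product being evaluated.

I would conclude that the procedure works as a soluble extraction: about 85% of the tagged hormone is recovered in the clarified lysate without denaturant or refolding, ready for purification. That figure describes this construct under these conditions. Correct disulfides, biological activity and final yield after tag removal are separate measurements to make on the purified protein.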